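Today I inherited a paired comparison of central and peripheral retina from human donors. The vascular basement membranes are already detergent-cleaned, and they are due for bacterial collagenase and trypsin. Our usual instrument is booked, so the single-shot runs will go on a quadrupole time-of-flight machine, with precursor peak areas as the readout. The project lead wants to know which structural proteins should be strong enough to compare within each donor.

My priority is to carry each sample through both enzymes without discarding any liquid, then spin it and check under the microscope that it has fully dissolved. With that done, I can put collagen IV on the list with the laminins and perlecan.

My first instinct was to rank it down with nidogen, since a trypsin-specific search overlooks the chopped helix. That guess would probably be three to five times too low. The surviving NC1 domains are the suspected source of the signal, and changing the mass analyzer does not remove their peptides from the vial.

I will keep the normal search, add up the collagen IV chain areas, divide by the area of all matrix proteins and multiply by 100. Then I will subtract the peripheral share from the central share for each donor.

Something around a sixth of matrix signal is plausible, with two parts α1 to one part α2. The basis for that is slim, so I will test it with triplicate injections on this machine. A feeble result would send me back to dissolution and the NC1 traces.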